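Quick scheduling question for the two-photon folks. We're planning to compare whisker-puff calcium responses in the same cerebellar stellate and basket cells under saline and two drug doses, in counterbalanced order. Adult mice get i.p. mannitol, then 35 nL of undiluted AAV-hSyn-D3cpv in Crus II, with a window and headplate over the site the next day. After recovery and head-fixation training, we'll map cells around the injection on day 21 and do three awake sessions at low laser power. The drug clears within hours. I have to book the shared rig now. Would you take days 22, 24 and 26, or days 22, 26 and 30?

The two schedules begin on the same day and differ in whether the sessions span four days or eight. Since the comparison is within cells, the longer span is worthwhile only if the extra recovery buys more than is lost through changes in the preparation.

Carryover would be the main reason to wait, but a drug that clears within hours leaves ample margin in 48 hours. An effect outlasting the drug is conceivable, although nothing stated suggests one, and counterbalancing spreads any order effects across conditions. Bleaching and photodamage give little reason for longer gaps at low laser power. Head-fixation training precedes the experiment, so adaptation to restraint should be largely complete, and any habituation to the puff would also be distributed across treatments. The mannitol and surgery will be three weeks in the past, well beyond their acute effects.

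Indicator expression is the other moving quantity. How long do these cells stay usable once they express it? Three weeks is a customary wait after AAV delivery, and nothing in the plan would let anyone calculate that it is too long. That knowledge comes only from experimental findings.

Stellate and basket cells near an undiluted hSyn-D3cpv injection can be bright enough by days 3 to 4. Even with mannitol, they can remain usable only until about day 12, with axons beading and the cells dying a few days later. The evidence is thin and the cause unresolved, but there is a real risk that the intended cells will be gone before mapping.

Take neither set of dates. Book days 5, 7 and 9, counting injection as day 0. Move handling and apparatus familiarization before surgery, then train head fixation and map on days 3 to 4 if the mice have recovered well. Beforehand, follow two or three mice given your virus batch, taking stacks every two days from day 3. Look for beaded axons, swollen somata and missing cells, and confirm that day 9 precedes any damage by at least two days.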